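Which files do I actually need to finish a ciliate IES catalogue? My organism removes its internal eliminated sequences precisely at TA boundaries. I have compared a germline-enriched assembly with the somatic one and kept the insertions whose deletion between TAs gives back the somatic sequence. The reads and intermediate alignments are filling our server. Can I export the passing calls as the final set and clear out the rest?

An aligner needs a reasonable stretch of matching sequence to tell two gaps apart. If two IESs flank just one or a few retained nucleotides, you get one gap. Your filter then tries the outermost TAs, loses the spacer plus a retained TA, and usually rejects the lot. Keep those files, because real elements may be among the failures.

First, make sure that you tried every equivalent placement of each gap, and put whatever still fails in its own file. Next, map germline reads to the somatic assembly and call positions where unusually many alignments terminate. Do this without demanding TA, so that its frequency tells you about quality. Around 99% is attainable. Match these positions to your accepted calls, and for the leftovers pull out the rejected insertion or reassemble nearby reads.

The most important job is to ask whether two deletions explain each unresolved site. Look for a pair of nearby TAs at the somatic junction, then for that pair, with the same bases between them, inside the germline segment. Start at a one-base spacer and stop at the spacing that your aligner reliably separates unaided.

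Accept the split if each piece is TA-bounded and no shorter than your smallest confident IES, which is roughly 26 bp with one TA in Paramecium. The two lengths must sum to the net insertion, and deleting both must give a perfect somatic match. List them separately and mark any ambiguous split.

This procedure has no benchmark, and short matches come easily in AT-rich DNA. Check reads through the spacer and both outer junctions, then amplify and sequence several discordant sites from another extraction.

Finally, estimate sensitivity with previously cloned IESs, bearing in mind that they may include no pairs. Handle nested elements separately, since they only show up in excision intermediates or lines retaining the outer IES.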